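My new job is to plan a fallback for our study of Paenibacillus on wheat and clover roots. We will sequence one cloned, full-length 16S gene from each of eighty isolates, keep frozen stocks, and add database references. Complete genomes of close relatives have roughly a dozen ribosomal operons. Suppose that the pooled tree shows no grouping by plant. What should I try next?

Picking one clone amounts to a lottery among a genome's copies. Where copies are unlike, close relatives can draw different versions and appear distant.

That could scatter a real clover lineage and make me dismiss host preference. I only suspect it here, although it is established in Endozoicomonas, where other copy types can make up a third of sequences.

I would return to several stocks, sequence multiple clones from each, and add individual copies from the genomes. If every strain's copies stay together, this explanation fails. If they separate, I would derive diagnostic positions, classify our sequences and the references, and rebuild with one type, recloning isolates that lack it. Even then, Endozoicomonas methods can disagree over two-thirds of splits, so I would believe a plant-specific clade only if likelihood, parsimony and Bayesian trees all contained it.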